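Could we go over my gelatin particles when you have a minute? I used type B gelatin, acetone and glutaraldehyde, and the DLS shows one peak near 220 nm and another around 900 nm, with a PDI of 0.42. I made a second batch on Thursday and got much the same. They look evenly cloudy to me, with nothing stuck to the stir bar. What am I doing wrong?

My best bet is the gelatin itself, if you are desolvating in one step. It contains a wide range of chain lengths, which tends to give broad or double populations even when the suspension looks even.

The usual fix is two-step desolvation. Dissolve 1.25 g in 25 mL water at 40 to 50 °C, add 25 mL acetone, let the heavy fraction settle and discard the supernatant. Redissolve the sediment in 25 mL warm water, adjust to pH 2.5 to 3, and add about 75 mL acetone dropwise with brisk stirring at 40 °C, stopping at persistent milkiness.

If you already do that, check the pH, because type B gelatin aggregates near its isoelectric point of about 5. The other candidate is glutaraldehyde linking particles together, which you can reduce by diluting it, adding it slowly and quenching with glycine before washing. Hard pelleting can also leave clumps, so spin gently.

To tell these apart, run DLS before crosslinking, diluting in matching acetone and water with a glass cuvette and the right viscosity, then again before and after washing. Two peaks from the outset implicate the gelatin or pH, while a later peak identifies the step responsible.

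Your existing batches may be usable, since DLS exaggerates large particles. Spin at about 2,000 g for five minutes and remeasure the supernatant.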